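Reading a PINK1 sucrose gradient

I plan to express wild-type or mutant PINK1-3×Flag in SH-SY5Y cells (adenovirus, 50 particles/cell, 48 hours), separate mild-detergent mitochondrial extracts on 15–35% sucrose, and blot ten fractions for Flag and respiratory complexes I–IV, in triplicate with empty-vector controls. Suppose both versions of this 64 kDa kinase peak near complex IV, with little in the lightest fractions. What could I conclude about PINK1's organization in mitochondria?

I would expect a free 64 kDa protein to sediment at roughly 4 S, whereas solubilized complex IV, with about 200 kDa of protein per monomer, runs at roughly 10 S or more. Something is making PINK1 travel faster, so I want to know whether the preparation could do that by itself.

The detergent does more than release the protein, since it can stay bound along with lipid. That adds mass, but also drag and, for many detergents, considerable buoyancy. My rough estimate for a monomer in a micelle is 4 to 7 S, depending on the detergent, and complex IV carries its own detergent belt. This could shift PINK1 by a fraction or so, but is unlikely to close the whole gap, provided complex IV is well resolved from the top. A small monomeric membrane protein blotted in the same fractions would check that.

Then I consider the tag and viral expression. The 3×Flag adds only about 3 kDa and is hydrophilic, so it is an unlikely cause of aggregation. Overexpression could produce aggregates, but those should mostly smear through the dense fractions or pellet, whereas I have a peak at moderate size. Excess PINK1 could more plausibly favour particular partners, such as chaperones or import machinery. That would still be an assembly, although its composition might differ from the native one. The empty vector establishes that the Flag signal is specific, without testing this.

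I would conclude that most extracted PINK1-3×Flag probably resides in an assembly larger than a monomer, and that the mutation does not grossly disrupt it at ten-fraction resolution. Complex IV serves here as a sedimentation marker, so sharing its fractions does not demonstrate binding. Distinguishing self-association from other partners would take immunoprecipitation of the peak, and extending the finding to native PINK1 would take near-endogenous expression.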